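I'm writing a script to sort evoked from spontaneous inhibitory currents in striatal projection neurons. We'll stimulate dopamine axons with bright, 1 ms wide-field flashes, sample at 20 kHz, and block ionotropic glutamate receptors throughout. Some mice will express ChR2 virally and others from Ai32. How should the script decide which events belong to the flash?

Excitatory events would be the obvious contaminant, but your blockers remove them.

Sorting by arrival time requires two settings, where to look and how widely, and your signals come from two kinds of source. A source with a steady lag changes the first setting and leaves the second alone.

Ai32 is likely to be your lagging source, probably because lower expression slows the approach to threshold. A window fitted to viral data could miss its responses. One widened to accommodate supposedly sloppy timing would admit more spontaneous events.

With flashes like yours, expect Ai32 currents to be later than viral ones but about as tightly timed, so move the window without stretching it. Mark onsets by hand on single sweeps from pilot cells of each route. Centre each route's window on its own mean latency, allowing for differences between cells. Confirm that the within-cell standard deviations overlap, and then use the same allowance for jitter in both.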